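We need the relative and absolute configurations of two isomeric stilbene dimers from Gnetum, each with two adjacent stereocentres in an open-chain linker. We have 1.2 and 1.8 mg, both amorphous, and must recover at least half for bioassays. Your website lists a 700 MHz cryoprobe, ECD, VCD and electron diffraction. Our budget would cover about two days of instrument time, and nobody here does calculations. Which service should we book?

Book the 700 MHz cryoprobe for about a day and a half, plus two or three hours of ECD. NMR addresses the relative configuration and returns your material, while ECD addresses the absolute configuration on 0.1 mg or less. VCD usually needs several milligrams, and electron diffraction needs at least microcrystals.

Request proton, carbon, HSQC, HMBC and ROESY spectra in 3 mm tubes, plus carbon-proton couplings for J-based configuration analysis, because ROESY alone is unreliable for flexible linkers. Start with quick proton spectra in acetone-d6, trying CD3CN if the isomers' linker couplings don't separate. Avoid DMSO, which can erase that difference and complicates recovery.

If yours are an 8-O-4′ pair, provisionally assign threo to the one with both C-7′ and C-8′ roughly 0.5 to 1 ppm downfield under identical conditions. That gap is small, so check that it also has the larger coupling in acetone, by about 1 Hz for benzylic alcohols. The couplings of 7′-ethers may not separate.

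Unless a close analogue of secure configuration has a published spectrum, ECD will need a conformer search and TDDFT calculations. Get a quote or line up a collaborator before booking, and include DP4+ shift calculations as a check on the relative assignment. If ECD proves ambiguous and the linker has a secondary alcohol, Mosher esters are the fallback, though they consume about 0.5 mg and the phenols need protecting first.

Send the samples dry in amber vials with your proposed structures, HPLC traces and existing spectra. You should recover well over half, but recheck purity before the bioassays.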